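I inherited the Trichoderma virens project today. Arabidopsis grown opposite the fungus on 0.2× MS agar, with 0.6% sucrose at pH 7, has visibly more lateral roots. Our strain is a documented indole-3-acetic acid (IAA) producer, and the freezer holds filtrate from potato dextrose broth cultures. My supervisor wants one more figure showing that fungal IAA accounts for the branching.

That filtrate can only tell me what happens in broth. A proven producer may make nothing detectable in dilute MS, even when fed tryptophan, and still cause branching. I need both media together.

I'll grow mycelium for 48 hours in each, then another 48 in fresh medium with or without 10 mM tryptophan, keeping uninoculated and IAA-spiked controls. I'll extract filtrates at pH 3 with ethyl acetate in darkness, concentrate them, run them on silica beside standards, and develop with van Urk and Salkowski reagents (1:3) at 90°C for seven minutes.

Position alone could fool me. In MS, this species can give a differently coloured spot level with IAA that fades with tryptophan. I want the right colour, strengthening with tryptophan, and activation of DR5::GUS seedlings after 24 hours in extract, judged against solvent and IAA.

If only broth passes, my figure will say that IAA was below detection in the plant medium. Trace or root-induced production would remain possible, so I'd send co-culture samples for mass spectrometry.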